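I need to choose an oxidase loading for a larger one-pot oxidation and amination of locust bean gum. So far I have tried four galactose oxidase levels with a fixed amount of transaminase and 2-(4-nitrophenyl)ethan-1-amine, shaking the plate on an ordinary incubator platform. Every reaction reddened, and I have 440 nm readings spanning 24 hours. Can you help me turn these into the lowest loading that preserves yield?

That choice needs reliable yields, and suspended red precipitate gives only approximate ones. Repeat the series so that the solid gathers on the seal as a transparent deposit.

1. Dispense four 200 µL wells per loading, plus blanks and 0.1–1.0 mM pyruvate standards. Press on clear adhesive PCR film and measure the baseline.
2. Shake with the film underneath and wetted, at 37 °C and 600 rpm.
3. Bring the film to the top for every reading at 440 nm, averaging nine positions, then resume inverted shaking. Keep the original seal, since a new one would lack the accumulated deposit.
4. Once the standards finish, at about 24 hours, fit their line. Product equals (blank-corrected absorbance − intercept) / slope, up to 1.0 mM.
5. After the last reading, peel the film, rinse it with water and mount it on a clean plate. Read it and the leftover liquid separately, because gelled gum can trap color and understate yield.

Lower the oxidase until yield starts to fall, and choose the loading just above that point. Evidence for accuracy on polymers is thin, so verify the product directly before scaling up.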